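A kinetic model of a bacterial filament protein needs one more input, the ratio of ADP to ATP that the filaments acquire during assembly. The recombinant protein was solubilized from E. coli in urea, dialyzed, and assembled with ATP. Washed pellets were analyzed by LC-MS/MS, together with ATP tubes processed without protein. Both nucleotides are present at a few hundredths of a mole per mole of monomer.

Start from the sources of either nucleotide in an extract. Let b be the moles contributed by buffer and handling, c the carryover from added ATP, h the amount per monomer retained from the host, and g the gain per monomer. With n or m moles of recovered monomer, identically processed tubes contain:

- Protein with ATP gives W = b + c + n(h + g).
- ATP alone gives X = b + c.

Thus (W − X)/n equals h + g. Equating this with g assumes that urea and dialysis removed all host nucleotide, which they may not do. Separating the terms requires two further tubes:

- The same protein batch, never given ATP, gives Y = b + mh.
- Buffer gives Z = b.

It follows that g = (W − X)/n − (Y − Z)/m. If the protein will not pellet without ATP, desalt all four instead.

Give the model g(ADP)/g(ATP), provided both gains exceed replicate error. Otherwise inherited ADP may be counted as product. Retention is sparsely documented, so h must be measured for each preparation. A large h calls for distinctly labeled ATP, because g omits replacement of host nucleotide.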